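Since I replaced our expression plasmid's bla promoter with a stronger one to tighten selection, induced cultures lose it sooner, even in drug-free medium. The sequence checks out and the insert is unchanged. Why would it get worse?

Most likely you have made the plasmid more costly to carry. The bla promoter is constitutive, so cells make and export extra beta-lactamase whether or not drug is present. Add induction, and any plasmid-free cell has a larger growth advantage. With ampicillin, the extra enzyme also clears the drug faster, so selection ends sooner, but that cannot explain the faster loss in drug-free medium.

I'd consider these causes, in order:

1. Beta-lactamase is overloading synthesis or export, especially if your product is also secreted. Restoring the original promoter should fix that.
2. Transcription is reading through bla into the origin and disturbing copy number control. This is plausible in pUC and pBR322 layouts, where bla points towards the origin, and a strong terminator after bla is the fix.
3. The new clone carries plasmid multimers, which segregate poorly but look normal by Sanger sequencing. Retransform with monomer.

To separate them, grow fresh transformants of both versions without drug, with and without inducer, and compare growth and the resistant fraction every few hours, since both may be overrun by morning. Also run uncut minipreps from equal amounts of uninduced, selected cells. Faster loss with similar plasmid yield suggests burden even if growth looks unchanged, a marked change in yield suggests readthrough, and larger species that collapse to one band with a single cutter suggest multimers.

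For tighter selection, I'd switch to kanamycin. If you must keep bla, use the original promoter with carbenicillin, and wash the starter cells to remove released enzyme. On a medium or high copy plasmid, weakening the bla ribosome binding site may delay loss further. Select that version at about 20 µg/mL, since 100 can kill carriers.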